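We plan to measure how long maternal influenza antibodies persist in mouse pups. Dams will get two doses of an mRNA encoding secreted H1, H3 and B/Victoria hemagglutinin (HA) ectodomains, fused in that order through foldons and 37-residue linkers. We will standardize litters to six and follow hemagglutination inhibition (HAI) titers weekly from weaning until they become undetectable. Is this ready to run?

Your design assumes that each member of a protein chain works wherever it is placed. Yet every member after the first has its beginning tied to something else, and some tolerate that badly, perhaps because folding needs that end loose.

Your B HA comes third. In mice, B/Victoria HA gives weaker HAI responses behind another antigen, even with foldons and long linkers, although the evidence is from one strain and the mechanism is unproven. Dams with low B titers would have little to pass on. Their pups would reach the detection limit early, and you could mistake a low starting level for short-lived antibody.

Change the construct before breeding. Put B HA immediately after the signal peptide, followed by H3 and H1, which remain immunogenic downstream. Keep your junctions, and add any later antigen at the C-terminus. Confirm that the whole chain is secreted, then compare HAI against all three strains in adult mice given either the fusion or separately encoded HAs. Start the matings once all three titers are high enough to follow through several halvings.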